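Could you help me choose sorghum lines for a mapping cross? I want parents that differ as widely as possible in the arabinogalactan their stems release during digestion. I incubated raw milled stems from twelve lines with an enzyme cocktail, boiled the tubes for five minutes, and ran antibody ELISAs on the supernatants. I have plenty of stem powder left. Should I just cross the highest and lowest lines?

Repeat the digests without boiling before you choose parents. Heat can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal from raw biomass, probably by precipitating protein-linked glycans, so your ranking may partly reflect what survived boiling. No correction factor exists.

Chill the new digests on ice, centrifuge and filter them cold, and snap-freeze aliquots. Rank the lines from these at a common dilution. Evidence for the loss is limited, so include heated and unheated no-enzyme controls, and trust heated readings only for antibodies where those agree within replicate variation.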